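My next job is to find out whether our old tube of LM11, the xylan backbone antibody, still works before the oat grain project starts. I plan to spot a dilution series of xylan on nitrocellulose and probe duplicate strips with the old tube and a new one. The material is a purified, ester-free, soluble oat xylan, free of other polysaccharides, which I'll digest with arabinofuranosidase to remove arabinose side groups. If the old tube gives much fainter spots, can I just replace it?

The question is whether faint spots could reflect hidden xylan instead of a tired antibody. Hidden xylan is a real problem in resin sections of oat grain around 26 days after panicle emergence. A strip three to four cells wide just inside the aleurone gives almost no LM11 signal after arabinofuranosidase, and a strong one after sodium hydroxide. Loss of acetyl groups is the likely explanation, though the alkali might be loosening xylan from neighboring wall polymers.

Neither explanation applies to what I'm spotting. It has no esters, so there are no acetyl groups to remove, and there are no other polysaccharides for it to cling to. Both strips will also carry the same preparation. An alkali step has nothing to contribute.

I'll spot equal volumes, let them dry, block, and use the two tubes at the same dilution. The strips will share one secondary antibody solution and one development time. If they look alike, the old tube stays in use. If its strip is much weaker, I'll replace it.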